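A microbiologist would naturally assume that ultraviolet absorbance from boiled spores measures their dipicolinic acid. Yet mutants with almost none can read high against buffer, because unidentified material absorbs at the same wavelength and conceals the defect.

A chemist watching S-nitrosoglutathione disappear can also be fooled. With a thiol and enough selenite, secondary products refill its absorbance band, so only the early, falling phase gives the rate. Neither wavelength belongs exclusively to the substance of interest.

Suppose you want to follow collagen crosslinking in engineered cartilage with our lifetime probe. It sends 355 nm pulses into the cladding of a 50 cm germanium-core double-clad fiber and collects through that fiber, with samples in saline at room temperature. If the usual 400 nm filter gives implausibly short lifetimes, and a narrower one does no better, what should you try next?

You too are relying on wavelength to identify a signal, which fails when another material shares it. Cartilage is your target, and fiber fluorescence is the counterpart of those stray absorbers. It lowers the lifetime, so changes in sample brightness could masquerade as crosslinking.

As with the reaction, timing helps, but here you keep the later part. The fiber happens to emit mainly at its entrance, in a burst that precedes tissue light by one round trip. Your probe allows just 5 ns. Fit about 1.6 m of the same fiber to get 16 ns, keeping the launch in the cladding. Gate from the dip between the pulses, and if a saline trace is still falling inside the gate, add length or subtract that trace.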